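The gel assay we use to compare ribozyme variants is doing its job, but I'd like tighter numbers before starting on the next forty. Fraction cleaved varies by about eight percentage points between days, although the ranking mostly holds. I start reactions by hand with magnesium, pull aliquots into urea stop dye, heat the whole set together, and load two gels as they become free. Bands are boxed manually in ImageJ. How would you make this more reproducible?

I'd look first at what happens after the quench. Urea alone doesn't stop every ribozyme, and samples waiting for the second gel can refold and keep cleaving, especially if EDTA is marginal.

1. Quench into at least three volumes of 95% formamide, with EDTA at twice the magnesium or more after mixing. Keep samples frozen and heat each set for two minutes just before loading. To check your current method, split one early time point and load half immediately and half after your usual wait.

2. Standardize the reaction. Refold the RNA identically, use aliquots of one buffer and magnesium stock, and pre-equilibrate everything in a thermocycler. A multichannel pipette helps with starts and time points under a minute.

3. Fix the analysis. Use unsaturated images, whole-lane profiles and one background rule, and calculate cleaved over total within each lane. Reanalyzing an old image blind will show how much the boxing contributes.

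4. Include the same reference variant every day and a frozen, partly cleaved sample on every gel. If only the reference moves, the reaction is varying. If both move, suspect the gel or analysis.

5. Fit rate and plateau from six to eight time points, and report rates relative to the reference.

Try this with three variants on three days before starting the forty, then randomize variants across days and gels.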